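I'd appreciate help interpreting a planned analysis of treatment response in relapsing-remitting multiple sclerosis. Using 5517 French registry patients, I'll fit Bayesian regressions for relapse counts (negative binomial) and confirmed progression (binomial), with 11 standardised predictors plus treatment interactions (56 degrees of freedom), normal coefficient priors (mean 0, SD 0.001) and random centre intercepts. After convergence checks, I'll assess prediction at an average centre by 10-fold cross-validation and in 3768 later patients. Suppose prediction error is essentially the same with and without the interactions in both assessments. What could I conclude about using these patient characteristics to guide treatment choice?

The comparison is informative only if the interaction coefficients are free to move, and a prior SD of 0.001 prevents that. It places about 95% of each coefficient's prior within ±0.002, corresponding to rate or odds ratios of 0.998 to 1.002 per standard deviation. The prior precision is one million, whereas 5517 patients supply information of very roughly hundreds to a few thousand per coefficient. Even a strong interaction would be shrunk to less than about 1% of its size, as would the main effects.

Both models will therefore predict essentially the intercept for everyone at an average centre. They can converge perfectly, and they will tie in cross-validation and in the later patients whether or not treatment response varies. The random centre intercepts are reasonable and are not the cause.

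Check whether 0.001 was meant as a precision, as in JAGS or BUGS, where it gives an SD of about 32. If it really is the SD, refit with priors that allow plausible effects, such as SD 0.5–1 for main effects and 0.2–0.5 for interactions, and check sensitivity to those choices. Also assess predicted treatment benefit directly, since overall prediction error can be insensitive to useful interactions.

As specified, you could conclude nothing about whether these characteristics should guide treatment choice, because the prior has forced the two models to agree.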